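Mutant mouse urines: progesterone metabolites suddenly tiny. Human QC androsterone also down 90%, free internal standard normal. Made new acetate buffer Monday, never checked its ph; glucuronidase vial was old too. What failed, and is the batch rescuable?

The hydrolysis almost certainly failed, and the batch is rescuable if you have spare urine or the aqueous fractions. Androsterone is excreted conjugated, whereas your free internal standard needs no enzyme, so its normal signal largely clears extraction, derivatisation and the instrument. I'd suspect the buffer first because it just changed, then the old enzyme.

1. Measure the buffer pH now. It should be about 4.8 to 5.2 for Helix pomatia enzyme. Remake it if it's off.

2. Run human QC with all four combinations of Monday's or fresh buffer and old or new enzyme, for three hours at 55°C. Whichever replacement restores androsterone identifies the fault, and you may need both. If nothing does, check the incubator temperature and any extraction before hydrolysis, which could selectively lose conjugates.

3. Once the QC is back in range, repeat the batch from frozen urine, along with anything else prepared with the faulty reagent.

4. If the urine is gone, recover the intact conjugates from the post-hydrolysis aqueous layer on C18 and hydrolyse again. If you used C18 after hydrolysis, they will mostly be in the methanol eluate instead. Try this on the QC first.

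Keep every leftover fraction until you're done. Already derivatised extracts are unlikely to be recoverable, and don't scale up the existing results, because conjugates hydrolyse at different rates.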